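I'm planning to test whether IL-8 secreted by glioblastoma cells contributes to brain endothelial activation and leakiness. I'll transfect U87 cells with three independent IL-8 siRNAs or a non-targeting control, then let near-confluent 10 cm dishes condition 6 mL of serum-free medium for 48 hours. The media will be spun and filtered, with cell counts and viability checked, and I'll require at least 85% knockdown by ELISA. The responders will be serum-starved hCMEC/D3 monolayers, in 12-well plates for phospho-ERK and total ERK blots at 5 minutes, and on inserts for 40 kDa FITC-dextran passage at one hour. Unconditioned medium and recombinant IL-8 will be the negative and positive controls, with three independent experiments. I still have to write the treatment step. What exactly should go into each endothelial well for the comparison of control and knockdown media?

A near-confluent dish of U87 cells secreting into only 6 mL for two days is likely to make very strong medium. Transferring it neat is the usual move, but that only tests your idea if the knockdown brings IL-8 down to a level the endothelium can tell apart from the control. IL-8 acts on its receptors at around a nanomolar, roughly 8 ng/mL. If your control medium held, say, 200 ng/mL, an 85% knockdown would leave 30 ng/mL, and both could give a nearly full response. I don't know your concentration, but that is a real risk of a false negative.

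U87 cells also release VEGF and other factors that feed into ERK and permeability, so neat medium could hold either readout at its ceiling regardless of IL-8. Your existing controls wouldn't reveal this. The ELISA threshold establishes a proportional drop, and a single dose of recombinant IL-8 only shows that the cells can respond. Other worries are better covered, since three siRNAs guard against off-target effects, counts and viability expose unequal cultures, and filtering removes carried-over cells.

I would therefore give each well conditioned medium diluted in fresh serum-free endothelial basal medium, using the same dilution for the control and all three knockdowns. Choose it with one pilot of control medium run neat and at 1 in 3, 10, 30 and 100, alongside a recombinant IL-8 dose series. For each readout, take a dilution that gives a clear but submaximal response, and where your ELISA values put control IL-8 on the rising part of the curve and knockdown IL-8 near its foot. I'm confident in that rule, though the factor itself has to come from the pilot.

If it comes out at 1 in 10, replace the starvation medium in each 12-well with 100 µL of conditioned medium premixed with 900 µL of warm basal medium. Negative wells get 100 µL of unconditioned U87 medium in the same mixture, and positive wells get that plus recombinant IL-8. Prepare the insert treatments the same way at their chosen dilution, keeping the volume and treated side constant. Don't adjust individual media to equal IL-8, since that would erase the difference you are testing.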